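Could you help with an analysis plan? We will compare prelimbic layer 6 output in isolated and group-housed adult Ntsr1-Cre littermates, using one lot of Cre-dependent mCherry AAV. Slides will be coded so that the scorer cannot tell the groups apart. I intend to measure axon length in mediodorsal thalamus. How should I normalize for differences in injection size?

Scoring bias would be most reviewers' first worry, but your coded slides deal with it. Before choosing a denominator, notice that you are borrowing the identity of your cells from work in other cortical areas. A driver that is faithful to one projection class in one place can select another class somewhere else. If yours does, the thalamic signal could be near zero in both groups. No normalization would rescue it, and you might conclude that housing leaves layer 6 unchanged without having measured that layer.

The prefrontal evidence for Ntsr1-Cre is mixed. One pattern, from GN220, is a modest number of layer 5a neurons with dense accumbens axons and none in layer 6. The other, from a line listed as GN209, is mainly layer 6 corticothalamic neurons. Founder line hasn't been tested as the cause.

Look up your line, then check a few pilot brains with calbindin, Ctip2 and FoxP2 counterstains. Immunostain mCherry, count labeled cells by layer, and measure axon length per imaged volume in both accumbens and thalamus. Call the thalamic signal layer 6 output only if the counterstains support it, and then normalize it to the number of labeled layer 6 cells in each animal.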